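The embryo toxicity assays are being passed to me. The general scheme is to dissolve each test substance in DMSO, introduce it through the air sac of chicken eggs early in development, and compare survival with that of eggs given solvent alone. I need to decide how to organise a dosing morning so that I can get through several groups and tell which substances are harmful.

My instinct is to line up the eggs, inject them all and seal them all. But that leaves the first ones standing with DMSO inside, and people who do this work find that even a few upright minutes kill extra embryos. If one group happened to stand longer, I could blame its substance for my own handling.

Could I just dilute the solvent? The embryo may be meeting concentrated DMSO beneath the air sac, but that is an untested idea, and physical strain could equally be responsible. I will not rely on dilution, and I have no established grace period to work within.

So I need melted paraffin and a horizontal rack beside me before I start. At day 4, I will pick up one egg, deliver 20 µl onto the inner shell membrane, seal it and lay it down immediately. Only then will I touch another. Healthy embryos generally survive well when handled like this. All my groups will get that treatment, with horizontal incubation and turning before and after.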